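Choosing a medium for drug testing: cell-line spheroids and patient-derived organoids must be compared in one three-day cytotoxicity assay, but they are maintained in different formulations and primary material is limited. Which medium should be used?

Use the organoid medium for both, provided the spheroids tolerate it. Cell lines usually cope with organoid medium much better than organoids cope with serum-based medium, and you can do nearly all the optimisation without spending primary material.

1. Pilot the cell lines first. Compare spheroids in their usual medium and organoid medium, checking compactness, three-day growth and the response to one reference drug. If they grow poorly, try adapting them for a passage or two.

2. Remove avoidable interference. Leave out Y-27632 during treatment, as it suppresses cell death and can hide killing, for example by GCN2 inhibition in colon cancer spheres. This doesn't hold for every drug or model, and some organoids stop growing without it, so check vehicle and one active dose with and without it in a few wells. If the organoids need it, keep it in both models and treat a lack of killing as provisional. Omit N-acetylcysteine when testing platinum agents or oxidative drugs. Keep essential niche factors, but use a low, fixed EGF concentration for EGFR pathway inhibitors. Recombinant factors are preferable to conditioned medium containing serum, which can bind drugs.

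3. Match the remaining conditions. Let both models form for two to three days in their own media, then wash them into one batch of assay medium 24 hours before dosing. Aim for similar sizes and the same matrix content, such as 2 to 5% Matrigel in low attachment plates.

4. Keep the assay small. In 384-well plates, about 500 to 1,000 cells in 40 µl is a reasonable start. Seven doses in triplicate, plus vehicle, complete-kill and baseline wells, need roughly 30 wells per drug and sample. Keep DMSO constant, ideally at 0.1%.

5. Correct for growth. Measure ATP on a separate plate at dosing and on the test plate at 72 hours, then calculate growth rate corrected (GR) values, since faster-growing lines often look more sensitive. If the organoids barely grow, these values become unreliable, so report viability relative to vehicle alongside a death stain.

If the spheroids won't tolerate organoid medium, test each model in its own formulation and compare drug rankings, acknowledging that medium and model are confounded. Otherwise, include a parallel spheroid plate in its usual medium, which shows how much the formulation shifts each drug's response at no cost in patient material.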